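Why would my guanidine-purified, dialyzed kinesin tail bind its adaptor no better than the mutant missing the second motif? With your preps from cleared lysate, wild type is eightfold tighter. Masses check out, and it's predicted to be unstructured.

Most likely, the guanidine has left the second motif unable to contribute, so your wild type binds through the first alone. Even a tail predicted to be unstructured can need local structure to position both motifs for simultaneous binding, and dialysis may not restore it. Soluble oligomers or a coiled-coil dimer that didn't reform could do the same, and all give the correct mass.

For the next batch, purify wild type and mutant identically from cleared lysate, expressing overnight at 18 °C, lysing cold and finishing with size exclusion. Avoid guanidine, urea and heat throughout.

To confirm the cause, put some lysate-purified wild type through your guanidine and dialysis steps, then assay it beside untreated material and the mutant. Losing the eightfold advantage implicates the treatment. If even the untreated protein shows no advantage, check your assay, especially that the fixed partner is below the tighter Kd, because otherwise both can look alike.

Also run both wild-type preps on size exclusion, ideally with light scattering, since disordered chains elute early anyway. Larger species suggest aggregation, while a monomer where the lysate prep is dimeric suggests failed assembly. If they match, compare helicity by circular dichroism, though it can miss a small local change.

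If you need guanidine for yield, try diluting rapidly to about 0.05 to 0.1 mg/mL in buffer with 150 to 300 mM salt and 1 mM DTT, then collect the peak matching the lysate prep. Validate it against native material by competition with a fluorescent probe for the second motif's pocket, because the first motif can keep overall binding looking respectable.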